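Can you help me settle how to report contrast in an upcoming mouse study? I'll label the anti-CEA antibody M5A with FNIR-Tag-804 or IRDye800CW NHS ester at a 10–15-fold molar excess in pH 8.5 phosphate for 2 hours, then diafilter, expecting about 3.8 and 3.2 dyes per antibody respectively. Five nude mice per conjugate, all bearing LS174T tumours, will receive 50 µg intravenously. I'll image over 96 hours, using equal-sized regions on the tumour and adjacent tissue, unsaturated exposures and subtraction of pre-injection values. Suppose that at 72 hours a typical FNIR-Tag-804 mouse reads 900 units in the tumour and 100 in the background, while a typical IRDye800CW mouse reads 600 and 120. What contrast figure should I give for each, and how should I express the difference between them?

I want a figure that compares each tumour with its own surroundings, because the two dyes need not give the same signal per antibody. With pre-injection values subtracted and exposures unsaturated, tumour divided by adjacent background does that. Differences in brightness, or between 3.8 and 3.2 dyes per antibody, multiply both regions and largely cancel. Any effect of the dye on clearance remains, but that is part of the conjugate performance being compared.

I do wonder whether labelling amines could damage CEA binding. An IgG has roughly 80–90 lysines, and only three or four dyes are being attached, mostly away from the binding sites. To lose binding broadly, M5A would need an unusually reactive, essential amine to be modified on both arms. That is unlikely at this loading, and tumour signals five to nine times background at 72 hours fit retained targeting better than passive accumulation alone. A modest loss of binding is possible, but it would not alter how I calculate the contrast achieved.

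Taking the readings as already baseline-subtracted, I would report tumour-to-background ratios at 72 hours of 9.0 for FNIR-Tag-804 (900/100) and 5.0 for IRDye800CW (600/120). I would describe the difference as a 1.8-fold ratio, or 80% higher, for the FNIR-Tag-804 conjugate, arising from 50% more tumour signal and about 17% less background. For the actual results, I would calculate the ratio within each mouse, then give each group's mean and standard deviation and the fold difference with its confidence interval. I would show the tumour and background signals alongside, describing them as fluorescence, since they do not directly measure antibody uptake.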